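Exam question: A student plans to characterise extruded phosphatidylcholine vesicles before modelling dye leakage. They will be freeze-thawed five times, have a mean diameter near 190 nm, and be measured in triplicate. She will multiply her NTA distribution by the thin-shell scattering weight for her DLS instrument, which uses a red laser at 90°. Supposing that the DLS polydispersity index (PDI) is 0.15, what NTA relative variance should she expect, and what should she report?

Model answer: Her width will describe a distribution multiplied by a function that rises and then falls. Such a function acts as a window, keeping what lies near its peak and dimming what lies to either side. Nor can multiplication recover anything that went undetected.

Here the window is highest near 225 nm and closes near 350 nm, so it probably trims away both small and large vesicles. The size of the shortfall is known only empirically: converted relative variance lies roughly 10–60% below PDI, typically 40%. She should therefore expect about 0.09. That slips under the customary monodispersity cutoff of 0.1, and could persuade her to model leakage with one surface-to-volume ratio for a mixed population.

She should report the native, number-weighted distribution, since conversion understates the width relative to DLS without reconciling the means. She should estimate it by iterative maximum likelihood, normalise the counts to fractions pᵢ at diameters dᵢ, and calculate m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². This RV will usually fall between 0.10 and 0.20. Her table should put m beside the cumulant diameter and RV beside PDI, across replicates, with each weighting labelled.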